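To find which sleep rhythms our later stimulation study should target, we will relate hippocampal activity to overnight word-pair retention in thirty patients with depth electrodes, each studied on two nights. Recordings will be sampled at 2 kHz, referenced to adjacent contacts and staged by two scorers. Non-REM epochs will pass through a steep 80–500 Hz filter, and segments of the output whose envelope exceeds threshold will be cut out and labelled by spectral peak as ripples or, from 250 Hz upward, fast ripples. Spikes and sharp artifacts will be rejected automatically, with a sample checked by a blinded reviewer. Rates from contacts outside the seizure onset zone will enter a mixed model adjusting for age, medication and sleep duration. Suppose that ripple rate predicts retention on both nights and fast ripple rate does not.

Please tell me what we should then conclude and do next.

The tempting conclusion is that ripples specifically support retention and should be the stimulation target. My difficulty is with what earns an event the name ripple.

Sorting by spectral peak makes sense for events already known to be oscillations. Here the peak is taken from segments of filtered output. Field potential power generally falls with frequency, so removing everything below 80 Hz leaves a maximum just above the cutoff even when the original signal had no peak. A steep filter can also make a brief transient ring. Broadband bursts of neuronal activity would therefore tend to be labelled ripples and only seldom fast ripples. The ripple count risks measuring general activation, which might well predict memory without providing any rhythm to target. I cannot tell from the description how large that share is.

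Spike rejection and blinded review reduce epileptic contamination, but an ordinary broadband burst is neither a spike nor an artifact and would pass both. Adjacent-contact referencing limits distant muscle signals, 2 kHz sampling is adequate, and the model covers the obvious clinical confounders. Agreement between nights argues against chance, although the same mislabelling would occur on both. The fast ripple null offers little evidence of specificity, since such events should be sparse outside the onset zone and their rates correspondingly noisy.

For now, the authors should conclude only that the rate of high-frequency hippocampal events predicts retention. Requiring a distinct peak and several visible cycles would remove the broadband events, but it is worth asking what else would pass that test. A real gamma burst a little below 80 Hz would. Being short, it has energy on both sides of its central frequency, and the part inside the passband could trigger detection. With the true peak filtered away, it would be filed as a ripple. Showing that an event oscillates therefore leaves open which rhythm it is, and only remeasurement can show how many are affected.

The authors should compute each event's spectrum from the unfiltered recording and look for a peak above the sloping background from roughly 40 Hz upward, taking care over mains interference. Starting that search at 80 Hz would repeat the mistake. They should then refit the model with separate rates for gamma, true ripples and events without a peak. If true ripples carry the association, they merit the stimulation trial. If gamma carries it, the candidate target changes.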